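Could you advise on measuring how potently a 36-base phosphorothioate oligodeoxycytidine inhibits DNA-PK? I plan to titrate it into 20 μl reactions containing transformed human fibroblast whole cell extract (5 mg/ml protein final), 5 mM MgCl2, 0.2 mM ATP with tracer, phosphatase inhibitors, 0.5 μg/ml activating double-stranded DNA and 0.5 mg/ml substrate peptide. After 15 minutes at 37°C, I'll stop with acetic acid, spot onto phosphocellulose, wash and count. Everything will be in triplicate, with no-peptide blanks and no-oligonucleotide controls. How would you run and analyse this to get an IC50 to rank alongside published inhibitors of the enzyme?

I'd use purified DNA-PKcs and Ku for the ranking, because this design will give only an apparent IC50 for that particular extract.

My difficulty is the amount of protein. Phosphorothioates bind many proteins tightly, especially nucleic acid-binding ones such as RPA and nucleolin. At 5 mg/ml you have roughly 100 µM protein, so if just 1% binds the oligomer, that's around 1 µM of sites competing for something that may act at nanomolar concentrations. The free concentration could be far below what you added, making it look much weaker. Degradation worries me less, given that backbone and only 15 minutes. Other kinases may also label the peptide, and neither no-peptide blanks nor no-oligonucleotide controls would reveal that or the sequestration.

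So I'd titrate the purified enzyme in half-log steps from about 0.1 nM to 10 µM, confirm that incorporation is linear with time, subtract no-DNA background, and fit a four-parameter curve across independent experiments. I'd run a known inhibitor such as NU7441 alongside. Your oligomer probably competes with the activating DNA, whereas most published inhibitors compete with ATP, so state both concentrations and repeat at a second DNA level before comparing values.

If you also want the extract figure, add no-DNA controls and measure it at several protein concentrations. An IC50 that falls as you dilute the extract would point to binding that depletes the free oligomer.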